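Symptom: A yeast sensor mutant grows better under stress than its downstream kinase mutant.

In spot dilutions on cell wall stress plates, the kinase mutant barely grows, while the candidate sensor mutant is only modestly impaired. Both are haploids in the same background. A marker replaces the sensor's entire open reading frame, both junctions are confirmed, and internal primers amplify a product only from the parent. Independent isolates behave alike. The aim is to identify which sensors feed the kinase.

Likely cause: Another sensor also supplies input to the kinase.

Assessment: Leftover protein can create this pattern when a mutation only reduces expression or leaves a functional shorter product. In such strains, a true null has to come before any work on other genes. Here the whole reading frame is gone, and the internal PCR shows no retained copy. The modest defect can be read as the effect of complete sensor loss, so proceed directly to combination mutants.

Action: Replace the full reading frame of the most plausible second sensor with a different marker in the opposite mating type. Mate, sporulate and dissect tetrads, using osmotic support in case the double mutant is fragile. Spot matched dilutions of the parent, each single, the double and the kinase mutant on the same stress and control plates.

Interpretation: Sensitivity approaching that of the kinase mutant is consistent with overlapping inputs. Measure kinase activation to check that the growth defect reflects this pathway. If the double is no worse than the original strain, move to the next candidate.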